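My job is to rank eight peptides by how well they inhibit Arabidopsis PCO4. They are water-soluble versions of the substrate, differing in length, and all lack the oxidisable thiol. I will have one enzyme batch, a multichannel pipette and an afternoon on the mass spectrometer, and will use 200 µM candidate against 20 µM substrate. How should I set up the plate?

By habit I would add substrate last. That would leave the enzyme holding something it recognises but cannot convert, and any lasting change from that encounter would be folded into the measured inhibition.

In PCO4 the change can be a several-fold acceleration, probably from a more active conformation that survives the mimic's departure. Vehicle wells would not share it. My ranking would blend stimulation with blocking, and a useful inhibitor could land at the bottom as an apparent activator.

I will therefore put each candidate in the substrate mix and add the two to enzyme at once. Separate rows will get six minutes of preincubation, and both layouts will have vehicle and unrelated-peptide controls. I will sample every half minute at first and fit each linear range individually. The ranking will come from candidate-to-vehicle ratios in the simultaneous rows, confirmed by dose-response with the same mixing order.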